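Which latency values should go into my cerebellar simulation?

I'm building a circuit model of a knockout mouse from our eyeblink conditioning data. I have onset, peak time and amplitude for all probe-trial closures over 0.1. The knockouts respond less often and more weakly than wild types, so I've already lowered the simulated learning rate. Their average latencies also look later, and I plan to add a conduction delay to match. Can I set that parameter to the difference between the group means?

First re-estimate that difference with single-trial amplitude as a covariate, separately for onset and peak:

`latency ~ genotype + amplitude + factor(session) + (1|mouse) + (1|mouse:session)`

A 0.1 criterion picks up little eyelid fidgets unrelated to the cue. Your knockouts make fewer real responses, so fidgets contribute more to their mean, usually pulling it toward the center of the scoring window. You could end up simulating poor learning twice, once as a learning rate and again as a nonexistent delay.

Don't center amplitude by mouse or genotype, or the bias stays in. Make an amplitude-versus-latency scatterplot for each genotype to locate the fidgets, and use a spline if the trend curves. With little overlap in size, your data cannot reliably set this parameter.

Then repeat the fit with a criterion above the fidgets, picked blind to genotype. If large blinks of similar size still lag, a timing parameter is justified, although that doesn't establish conduction as the cause. Otherwise, start without one. Adjustment can absorb real coupled changes in size and timing, so run simulations across the adjusted confidence interval and at the unadjusted value too.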